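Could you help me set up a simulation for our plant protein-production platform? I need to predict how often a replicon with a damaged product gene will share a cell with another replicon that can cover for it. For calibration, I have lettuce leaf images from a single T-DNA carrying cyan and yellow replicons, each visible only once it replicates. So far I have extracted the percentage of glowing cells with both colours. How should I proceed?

First recover the cyan-only (C), yellow-only (Y) and dual-colour (D) counts for each leaf. Set the founder mean to λ = ln(1 + D/Y) + ln(1 + D/C). The first term divided by λ is cyan's share.

Your percentage cannot fix λ, because even replicons on one T-DNA can establish unequally. Treating them as balanced can cut λ by half, making your simulation underpredict sharing.

Assuming independent Poisson founding and no spread, a given founder has company with probability 1 − exp(−λ). Resample whole leaves to get its interval.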